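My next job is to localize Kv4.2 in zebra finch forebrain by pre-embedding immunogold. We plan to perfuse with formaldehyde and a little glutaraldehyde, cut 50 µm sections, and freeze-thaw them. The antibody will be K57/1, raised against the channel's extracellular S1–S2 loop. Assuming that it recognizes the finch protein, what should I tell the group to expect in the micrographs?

I'm being asked to forecast a label's position from its immunogen. That passes over everything between a topology model and a processed specimen, and can get even the side of the membrane wrong. If I promise gold outside the dendrites, we may dismiss an inner row of particles as background and abandon a working antibody.

In aldehyde-fixed rodent amygdala, K57/1 does specifically label the cytoplasmic side. With the cause unknown, I can't be sure that this carries over to a bird. I'll tell the group that I suspect cytoplasmic labeling, and that we must establish the side in our own preparation.

I'll score both sides of cleanly cross-sectioned membranes in a permeabilized pilot, with an antibody against an intracellular region of Kv4.2 in parallel. Peroxidase labeling should independently show the compartment. Without knockout finch tissue, specificity will remain provisional, but if the antibodies and methods agree, I'll base our counts on the side that they show.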